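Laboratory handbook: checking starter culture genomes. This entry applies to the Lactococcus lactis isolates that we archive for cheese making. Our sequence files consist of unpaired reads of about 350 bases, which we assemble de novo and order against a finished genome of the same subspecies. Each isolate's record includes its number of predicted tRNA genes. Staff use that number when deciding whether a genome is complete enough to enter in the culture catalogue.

1. **Run our tRNA predictor on the finished genome.** Using one program throughout separates differences in annotation from losses in assembly. Do not use this total as the pass mark, because a good draft can fall far below it.

2. **List every tRNA in an rRNA operon or in a repetitive tandem array of about 350 bases or more.** Our reads cannot span these repeats, so contigs break there. Short contigs from these regions may also be discarded during ordering.

3. **Subtract the entire list from the reference total.** This step has the greatest effect on the target. Arrays that break contigs tend to disappear completely, so keeping one representative of each gene would make good drafts fail. Treat the remainder as approximate, since a few listed genes will survive.

4. **Compare the list with our actual contig breaks.** Restore loci that routinely assemble intact and add those that routinely drop out, because annotation alone cannot predict the assembler's behaviour.

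5. **Centre the acceptance window on the median of several trusted drafts.** Process them identically, allow a margin beyond their spread, and record whether you scanned all contigs or only the ordered sequence. E. coli K-12 loses about half its tRNA genes under similar treatment, but that fraction cannot be assumed for Lactococcus, whose genes are arranged differently.

6. **Align any outlier to the finished genome before requesting new data.** Absences at breaks shared by other isolates are expected and do not show that the culture lacks the genes. An isolated tRNA missing from unique sequence should be followed up.

7. **Use contig number to judge sequencing depth.** Additional 350-base reads will not restore the missing loci. Total length and coding gene count can also look normal while many tRNAs are absent.

8. **Recalibrate after any change of assembler or library type.** Paired reads may alter recovery, and reads that span the repeats should give nearly the full count.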